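This method is for comparing complex II-linked respiration in isolated mitochondria by adding complex I substrates and ADP, followed by rotenone and succinate. Rotenone does not make the earlier substrates irrelevant. In mouse brain mitochondria, starting with α-ketoglutarate and malate lowers the later succinate rate by roughly 40% or more compared with glutamate and malate. It can also hide a group difference of about a fifth, so matching rates after α-ketoglutarate do not establish equal capacity.

Oxaloacetate inhibits succinate dehydrogenase, and one possibility is that transamination leaves more of it with α-ketoglutarate than with glutamate. Alternatively, α-ketoglutarate itself may limit succinate uptake by competing for transport. Replacing α-ketoglutarate with glutamate raises the rate whichever explanation is right.

For mouse brain mitochondria, start with 10 mM glutamate and 2 mM malate, and leave α-ketoglutarate out. One way to continue, in EGTA-free medium, is to add 2 mM ADP and 10 mM pyruvate, record the complex I-linked rate, then add 10 mM succinate followed by 1.5 µM rotenone and record the plateau. Compare absolute rates as well as respiratory control ratios, since phosphorylating and non-phosphorylating rates can fall together and leave their ratio similar.

If you already have α-ketoglutarate runs, report them as succinate respiration in the presence of those substrates, and repeat them with glutamate instead before concluding that the groups are alike. Do not rescale them by a fixed factor, which cannot recover a hidden difference.

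The lower rate occurs in adult mouse brain mitochondria that also receive calcium, pyruvate and glycerol-3-phosphate before succinate. For other tissues, other species, permeabilised cells or different substrate mixtures, take the cheap precaution of keeping α-ketoglutarate out of the succinate run anyway.

Check before making a costlier change, such as repeating a study in another tissue or replacing an established assay that uses only succinate and rotenone. Split preparations from each group into glutamate/malate, α-ketoglutarate/malate and no-prior-substrate runs, give all of them ADP, rotenone and succinate, and add glutamate to the last two at the plateau. Keep your protocol if its rates and group difference match those of the glutamate/malate runs and added glutamate changes nothing.

Starting with α-ketoglutarate is appropriate when its own oxidation is what you want to measure. Give that question a separate run, and by default start with glutamate and malate whenever you will compare succinate rates after complex I substrates.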